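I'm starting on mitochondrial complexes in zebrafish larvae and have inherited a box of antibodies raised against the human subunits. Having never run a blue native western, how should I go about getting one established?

Start with precast 3 to 12% Bis-Tris native gels, and run human cell mitochondria alongside to distinguish technical failure from poor cross-reactivity. Screen your antibodies on SDS blots first, favouring conserved subunits such as ATP5A and SDHA.

Homogenise 50 to 100 deyolked larvae in cold sucrose buffer, clear at 600 g and pellet mitochondria at 10,000 g. Solubilise for 20 minutes on ice with dodecyl maltoside at 2 g per gram of protein, or digitonin at 4 to 8 for supercomplexes. Spin at 20,000 g, add Coomassie G-250 and load 20 µg, unheated.

Switch to light blue cathode buffer a third of the way down. Transfer to PVDF, fix in 8% acetic acid and destain with methanol before blocking. If the antibodies fail, in-gel activity stains reveal complexes I and IV.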